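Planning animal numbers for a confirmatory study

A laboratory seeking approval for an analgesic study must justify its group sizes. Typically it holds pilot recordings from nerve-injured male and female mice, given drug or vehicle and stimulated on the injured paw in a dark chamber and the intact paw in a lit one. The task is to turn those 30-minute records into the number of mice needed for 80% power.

A power calculation is meaningful only for animals in which the assay works. Control males may acquire avoidance while control females do not, despite similar total time in light. Pooling then halves the apparent effect and roughly quadruples the calculated sample, yet extra animals cannot supply the missing avoidance.

Begin by plotting percent time in light in five-minute bins and computing each mouse's last-minus-first shift. For each sex, verify that vehicle animals favor the dark overall and move toward the light, using the mean shift, its confidence interval and the proportion rising.

Where they do, the number per treatment within that sex is approximately 16 × (s/d)², for a two-sided 5% test. Here s is the standard deviation of shifts and d is the smallest drug-vehicle difference worth detecting. Share estimates across sexes only if both pass and behave comparably.

Where they do not, the pilot is inconclusive about the drug. Keep that sex in the project and budget for another pilot, perhaps with stronger stimulation. How often females fail is not established, so neither outcome should be assumed.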